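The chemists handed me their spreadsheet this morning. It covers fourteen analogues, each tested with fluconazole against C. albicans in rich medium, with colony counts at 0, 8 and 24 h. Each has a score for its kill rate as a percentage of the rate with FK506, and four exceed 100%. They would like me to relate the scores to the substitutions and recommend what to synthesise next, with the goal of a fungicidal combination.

Before I model anything, I need a score that measures what they want. A fast fall on day one does not tell me whether survivors will grow back under the azole. FK506 combinations can recover by day three, so matching that reference says little about durability. I could steer the whole series towards transient killing.

I will request replicate cultures starting near 10⁵ CFU/ml, with untreated and single-drug controls, sampled daily through 72 h however clear they look. We will plate washed cells without drug, using 100 µl undiluted plus a broad range of dilutions.

My response variable will be log₁₀(initial count) − log₁₀(72 h count), with three logs as the fungicidal mark. Beside it I will show the log rise from each culture's minimum to its final count, judged against replicate scatter. Analogues below 10 CFU/ml are tied, and I must not read structural trends into their order.

Regrowth is documented only narrowly, so these analogues may hold up. The extra plates will tell me, and my synthesis recommendation will wait for them.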